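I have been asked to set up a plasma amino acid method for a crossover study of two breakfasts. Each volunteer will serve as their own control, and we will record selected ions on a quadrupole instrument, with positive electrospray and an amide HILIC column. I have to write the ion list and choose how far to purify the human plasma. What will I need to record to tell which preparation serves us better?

I must put the sodium formate cluster, m/z 226.95, on the ion list, because that is my measure of salt removal. With only analyte channels, I would be tempted to use their sodium adducts. Yet cation-exchange cleanup raises [M+2Na−H]⁺ for most amino acids eluting after sodium, even as the cluster falls more than tenfold. A paired design doesn't alter that, since this is still plasma on amide.

I'll also record [M+H]⁺ and [M+2Na−H]⁺ for every target and compare their absolute areas individually against precipitation alone.

My preparation will be 100 µL of plasma plus 300 µL of cold acetonitrile, centrifuged. The supernatant goes through a 30 mg Oasis MCX cartridge conditioned with methanol and water, and I keep the flow-through. I elute with 500 µL of methanol, then 500 µL of 1:1 methanol:water, both at 0.0125% ammonium hydroxide. All three fractions get dried together and redissolved in 100 µL of 90% acetonitrile. I'll add an extraction blank and check linearity, because adducts can saturate.

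For targets that gain, both visits' samples get the cleanup, bigger adducts and all.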